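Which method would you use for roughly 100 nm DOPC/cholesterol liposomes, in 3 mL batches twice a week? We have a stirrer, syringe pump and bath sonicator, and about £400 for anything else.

I'd use ethanol injection, since you already have the equipment. Dissolve DOPC/cholesterol (70:30 molar) at 20 mM total in ethanol. Inject 0.3 mL at about 1 mL/min through a fine, submerged needle into 2.7 mL of briskly stirred buffer at room temperature. Dialyse overnight in the cold to remove the ethanol, leaving roughly 2 mM lipid.

Check the first batches on a borrowed DLS. If they're too large, dilute the lipid stock or stir faster, then keep the needle position fixed.

Film hydration followed by 21 passes through a 100 nm membrane is better if you need tighter sizing, more lipid or no ethanol contact, though a hand extruder within £400 may mean buying second-hand. Bath sonication alone is too variable.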